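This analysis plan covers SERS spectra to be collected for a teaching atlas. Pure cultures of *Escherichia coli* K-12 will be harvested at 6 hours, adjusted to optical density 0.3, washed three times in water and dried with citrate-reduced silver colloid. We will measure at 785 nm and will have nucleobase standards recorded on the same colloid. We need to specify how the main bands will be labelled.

The usual approach assigns washed-cell bands to nucleobases, and its flaw is that washing does not always exclude pigment. In *Pseudomonas aeruginosa* PAO1, pyocyanin dominates dried preparations at 6 hours, though it is insignificant at 3 and 24. Our cultures contain only *E. coli*, which makes no pyocyanin, so that pigment cannot contribute at any harvest time. We will use the ordinary assignment, matching the whole pattern to our standards and labelling bands near 663, 735 and 799 cm⁻¹, where present, as guanine-, adenine- and uracil-related.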